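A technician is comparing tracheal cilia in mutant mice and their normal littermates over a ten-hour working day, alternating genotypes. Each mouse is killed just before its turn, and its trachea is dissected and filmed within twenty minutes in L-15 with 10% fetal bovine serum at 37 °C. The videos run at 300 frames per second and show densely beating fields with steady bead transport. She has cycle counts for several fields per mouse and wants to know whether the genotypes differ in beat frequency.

Every trachea is filmed within twenty minutes of removal, so the ten-hour day is the technician's time and not the tissue's.

Write a reading as f = g + d(t) + e, where g is the genotype's fresh frequency, d(t) is the change after time t in the bath, and e is animal and measurement variation. The expected difference between groups is then the difference in g plus any difference in d(t).

That last term matters when tissue waits for hours. Frequency falls in glucose-free salts and rises by about a third when glucose is supplied, so long sessions need a sustaining bath and controls of equal age. Here t is short for every sample and the medium is complete, making d(t) negligible. The dense beating and bead movement also show that she is not measuring isolated survivors.

She can keep her medium and proceed normally. Frequency equals 300 × cycles counted ÷ frames spanned. She should average the fields within each mouse, then report the difference between genotype means with a confidence interval, treating mice as the replicates. No drift correction is needed.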